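"Dead guide" would be my hasty verdict on seeing almost no editing of an injected plasmid in whole zebrafish embryos. But cytoplasmic plasmid probably escapes Cas9 and drowns out edited nuclear copies. The guide needs to be judged on isolated nuclei.

I'd misread a low phase-locking score too. During sinusoidal cerebellar stimulation, a thalamic cell may fire reliably at opposite points in the cycle, and these cancel in the calculation. Its histogram reveals both. Each summary loses something that is plain in its pieces.

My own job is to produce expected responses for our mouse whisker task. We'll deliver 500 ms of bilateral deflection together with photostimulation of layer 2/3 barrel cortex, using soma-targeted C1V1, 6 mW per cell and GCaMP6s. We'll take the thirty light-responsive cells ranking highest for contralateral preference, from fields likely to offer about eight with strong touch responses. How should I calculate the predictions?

So my "tuned" ensemble will mostly be poorly tuned. It's my whole embryo, and a correction fitted to all of it would smear one fraction's suppression over both, underestimating precisely the eight cells I care about. As with the histogram, I can do the separating in analysis.

Well-driven cells should get the undiscounted sum of their light and whisker responses. Only untuned and ipsilateral-preferring cells should have about 0.1 ΔF/F removed. I'll classify them on independent trials by ROC analysis, comparing sides for preference and stimulus against blank for responsiveness. Then I'll plot pilot shortfalls against responsiveness, expecting them to approach zero at the top.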